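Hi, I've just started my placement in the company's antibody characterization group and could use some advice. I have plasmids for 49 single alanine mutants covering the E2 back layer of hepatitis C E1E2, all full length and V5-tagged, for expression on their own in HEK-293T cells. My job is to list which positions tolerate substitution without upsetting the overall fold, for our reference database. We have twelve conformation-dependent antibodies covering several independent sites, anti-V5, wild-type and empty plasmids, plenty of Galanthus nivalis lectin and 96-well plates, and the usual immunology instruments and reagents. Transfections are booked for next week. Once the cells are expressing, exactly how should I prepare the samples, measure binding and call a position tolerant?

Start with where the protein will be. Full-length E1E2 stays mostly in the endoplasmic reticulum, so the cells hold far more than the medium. What if a mutant bound your antibodies differently in that membrane than after detergent extraction and lectin capture? Your database would then record a property of the preparation as a property of the position. Anti-V5 would not warn you, because it reports only amount, and all twelve antibodies would be looking at the same extracted material.

Logic takes you only as far as that possibility. It took experiments, so far limited, to find that the formats agree in most regions but can diverge sharply in the back layer, where perhaps a third of mutants may pass in lysates yet look misfolded in cells. The explanation remains uncertain. A side-by-side test of several conserved positions would show the effect, but you can simply measure the whole set in cells.

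Fix and permeabilize the transfected cells, stain with each antibody at a concentration titrated on wild type, and read by flow cytometry. Subtract empty-plasmid background and scale to wild type. Withhold a call where V5 falls below about 40%. List the rest as tolerant by cell staining if binding reaches 50% at all sites, or all but one.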